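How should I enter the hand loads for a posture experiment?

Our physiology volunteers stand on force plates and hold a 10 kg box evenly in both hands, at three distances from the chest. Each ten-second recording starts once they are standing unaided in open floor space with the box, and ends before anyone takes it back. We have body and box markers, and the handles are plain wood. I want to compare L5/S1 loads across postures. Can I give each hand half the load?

Yes. Apply F = −(m/2)(a − g) at each hand, where m is box mass, a is its acceleration and g is the gravity vector. For your stationary box, that is about 49 N downwards per hand.

This calculation causes trouble when weight is passing between a surface and the hands, because it assigns the person load that the surface still bears. In the first and last quarters of a lift, it can then exaggerate spinal peaks by up to about 25% and move them towards pickup or placement. Those peaks need checking against measured hand forces or the maximum pelvis residual.

Your volunteers support the entire box throughout every recording, so there is no transfer to misrepresent. Run inverse dynamics and compare the postures using the full ten seconds.

Labs do not all find the same accuracy for modelled hand loads, so confirm yours during routine quality control. The peak and root-mean-square vertical pelvis residual should each be under 5% of the corresponding net external force value.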